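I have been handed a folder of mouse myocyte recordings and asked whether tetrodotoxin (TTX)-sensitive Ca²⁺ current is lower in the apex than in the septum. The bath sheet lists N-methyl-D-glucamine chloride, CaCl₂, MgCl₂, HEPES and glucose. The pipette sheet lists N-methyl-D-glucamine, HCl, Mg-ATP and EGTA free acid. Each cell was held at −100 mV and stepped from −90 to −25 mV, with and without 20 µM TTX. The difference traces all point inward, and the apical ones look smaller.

TTX subtraction captures every ion moving through Na⁺ channels, whichever way it travels. If these pipettes had held Cs⁺ or K⁺, efflux could have hidden some or all of the Ca²⁺ entry, and I would need fresh recordings before comparing regions.

The pipette sheet settles that. The main cation is N-methyl-D-glucamine, which is impermeant, and neither the ATP salt, the chelator nor the titrant brings in an alkali metal. The bath has none either. The uniformly inward traces agree with this, so I can take the difference as Ca²⁺ current and analyze the files as they stand.

I will check each cell for stable leak and access resistance, measure the peak of control minus TTX at each voltage, and divide by capacitance. That last step matters because smaller apical cells would give smaller raw currents. Then I will compare the full curves, keeping track of which heart supplied each cell.

If the gap persists, I will report lower TTX-sensitive Ca²⁺ current density at the apex. That alone will not tell me whether channel composition differs.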